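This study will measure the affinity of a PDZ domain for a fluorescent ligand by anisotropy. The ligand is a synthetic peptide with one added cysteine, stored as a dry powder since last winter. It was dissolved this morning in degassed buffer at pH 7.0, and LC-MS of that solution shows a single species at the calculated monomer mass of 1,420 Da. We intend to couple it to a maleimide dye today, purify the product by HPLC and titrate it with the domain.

**Starting material.** Maleimide labeling can mislead when a stored cysteine has formed a disulfide dimer, particularly one that survives TCEP, and a prolonged reaction then puts dye on amines. That situation calls for testing reduction, often with about 10 mM DTT, before labeling. Here the dissolved peptide has the mass of the free monomer, whereas a disulfide dimer would appear at about 2,838 Da. The thiol is available, so we will proceed without a reductant screen or DTT treatment.

**Conjugation.** We will promptly add a small molar excess of dye and allow up to two hours at room temperature in the dark. At this pH, free thiol reacts far faster than amines. We will isolate the product by HPLC, confirm the mass expected for one dye and determine its concentration from dye absorbance.

**Binding analysis.** We will hold the probe at a constant low concentration, titrate the PDZ domain in triplicate and fit anisotropy to a single-site model. The quadratic binding equation will be used if the probe concentration approaches the dissociation constant. We will report that constant with its confidence interval.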